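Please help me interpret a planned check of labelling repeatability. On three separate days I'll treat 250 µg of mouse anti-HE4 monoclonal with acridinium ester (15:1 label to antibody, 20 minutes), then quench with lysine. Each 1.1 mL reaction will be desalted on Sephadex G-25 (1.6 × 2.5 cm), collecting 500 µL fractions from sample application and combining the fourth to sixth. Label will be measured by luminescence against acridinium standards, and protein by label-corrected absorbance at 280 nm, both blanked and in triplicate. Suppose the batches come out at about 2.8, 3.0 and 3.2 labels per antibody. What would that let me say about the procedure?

Sephadex G-25 separates molecules according to whether they can enter its pores, and proteins above roughly 5 kDa cannot. Your column has a bed volume of about 5 mL and a void volume of roughly 1.5 mL, so antibody applied in 1.1 mL should emerge mainly between 1.5 and 3.0 mL. That matches fractions four to six, with hydrolysed and lysine-quenched label following later.

Could more heavily labelled molecules run ahead and bias that pool? The gel would have to resolve them by size, and it cannot. Each label adds only about 0.5 kDa to a 150 kDa antibody that is already completely excluded, so lightly and heavily labelled molecules travel together. Your pool should represent each batch's conjugate well.

Ratios of 2.8, 3.0 and 3.2 would therefore indicate good day-to-day repeatability. The mean is 3.0 labels per antibody, the standard deviation is 0.2, and the coefficient of variation is about 7%. Against the 15 equivalents offered, that corresponds to about 20% incorporation, which is reasonable for an active ester reacting with dilute protein while also hydrolysing in water.

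The 7% includes measurement error as well as real differences between batches, and your triplicates will show roughly how much the readings contribute. Count the three preparations as your independent replicates. With three, the CV is an approximate estimate, and each ratio is an average over molecules carrying different numbers of labels.

You could report: “Three independent preparations on separate days gave 3.0 ± 0.2 acridinium labels per antibody (mean ± SD, CV about 7%), indicating repeatable labelling under these conditions.” That result would support keeping the procedure as it is.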